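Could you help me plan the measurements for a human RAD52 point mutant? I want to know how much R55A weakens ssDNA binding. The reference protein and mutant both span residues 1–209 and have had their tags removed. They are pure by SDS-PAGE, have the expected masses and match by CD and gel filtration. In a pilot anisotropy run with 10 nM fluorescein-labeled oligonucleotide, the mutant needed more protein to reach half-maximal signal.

A ratio read straight from those midpoints could understate the defect. If the reference protein's Kd is below 10 nM, its midpoint largely reflects the amount of probe you added.

With RAD52, I also consider whether the samples hold different proportions of open and closed rings. That can happen with full-length protein and deletions within its C-terminal region, and it calls for cation exchange and electron microscopy before comparing matching forms. Labs differ on that behavior, so check it if you move to longer constructs. Both of your proteins, however, end at residue 209. This isolated N-terminal domain forms only closed rings, so you can use your stocks in an ordinary binding comparison.

1. Measure both concentrations by absorbance, and check A260/A280 for nucleic acid contamination. Use the same units throughout, dividing by eleven if you report rings.

2. Lower the probe to the smallest concentration that gives reliable anisotropy, ideally well below the tighter Kd.

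3. Prepare twofold protein dilutions spanning baseline to saturation, with identical buffer, salt and temperature. Include probe-only wells and buffer blanks.

4. Read the plate at two times to confirm equilibrium. Check total fluorescence too, since a change in brightness on binding requires a correction.

5. Fit each curve, using the quadratic binding equation if the probe depletes free protein appreciably. Report a limit if binding is too tight to resolve or too weak to approach saturation.

6. Repeat with fresh dilutions, preferably including an independent purification, and report the ratio of apparent Kd values with its uncertainty.

Given the matching folding and size controls, a reproducible increase in Kd supports the usual reading that Arg55 contributes to ssDNA binding by this domain.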